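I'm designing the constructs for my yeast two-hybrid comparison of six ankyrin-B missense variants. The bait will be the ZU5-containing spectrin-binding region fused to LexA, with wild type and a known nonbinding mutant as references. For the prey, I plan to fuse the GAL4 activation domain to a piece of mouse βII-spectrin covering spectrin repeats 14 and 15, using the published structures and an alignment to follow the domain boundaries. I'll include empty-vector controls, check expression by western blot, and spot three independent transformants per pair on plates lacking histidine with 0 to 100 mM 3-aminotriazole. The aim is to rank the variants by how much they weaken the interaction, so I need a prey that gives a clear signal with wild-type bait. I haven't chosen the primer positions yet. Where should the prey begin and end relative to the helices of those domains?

The boundaries in a spectrin alignment don't mark places where the protein naturally stops. Each repeat is a bundle of three helices, A, B and C, and helix C runs straight on into helix A of the next repeat. So the end of repeat 13 also helps hold the start of repeat 14 in a helix, and the start of repeat 16 does the same for the end of repeat 15. If you cut exactly at the annotated limits, you risk fraying helices that each bundle needs.

That matters because ankyrin recognizes a folded surface, involving the acidic face of helix C in repeat 14, the linker and the loop between helices B and C in repeat 15. A frayed prey could look perfectly good on your western and still bind weakly. Wild type would then fail at low 3-aminotriazole, and your mild and severe variants would bunch together near background.

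Going much longer has its own cost. An extra helix without its two partners exposes a hydrophobic stripe that could encourage aggregation or nonspecific binding. Whole flanking repeats would avoid that, but two repeats already contain the binding site, so I see little reason to add them.

The fusion partners worry me less. The GAL4 domain is acidic and could conceivably attract the basic face of ZU5, but your empty prey vector would expose that, along with any activation by the bait alone. LexA dimerizes, which may strengthen the apparent interaction, but all your baits share it, and the wide inhibitor range should help separate them. Your controls are fine as they stand.

I would begin the prey in the last part of helix C of repeat 13, about ten residues before helix A of repeat 14, and end it about ten residues into helix A of repeat 16. That gives you nearly three spare turns on each side, with everything between left intact. Locate those positions on the structures and transfer them to the mouse sequence by alignment, since residue numbers differ between isoforms. I'm confident about keeping the terminal helices whole and extending past them, though the exact overhang is a judgment, and you can shift it a few residues to suit the primers.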